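A colony on a plate containing two drugs shows that two differently resistant fungal cells have fused. It also shows that their product grew. In some species, mutants unable to merge their nuclei fuse normally but yield fewer colonies, probably because the products stall or die.

More generally, an assay that needs a further step will overlook successes that stop short of it.

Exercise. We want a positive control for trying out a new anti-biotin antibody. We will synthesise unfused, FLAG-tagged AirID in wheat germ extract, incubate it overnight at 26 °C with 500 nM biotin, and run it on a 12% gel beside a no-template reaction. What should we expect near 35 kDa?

Solution. Biotin activation corresponds to fusion, and attachment of that biotin to the enzyme corresponds to colony growth. The first can succeed without the second, and a blank could get a good antibody or a good enzyme thrown away.

Expect no new band. It is a particular fact about unfused AirID that it does not detectably label itself, although BioID and TurboID do and AirID–bait fusions can become labelled. Inaccessible lysines are one possible explanation. To obtain your control, supply biotin, ATP and an AviTag protein of clearly different size. Include a reaction without enzyme, and judge both AirID and the antibody at the substrate's position.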